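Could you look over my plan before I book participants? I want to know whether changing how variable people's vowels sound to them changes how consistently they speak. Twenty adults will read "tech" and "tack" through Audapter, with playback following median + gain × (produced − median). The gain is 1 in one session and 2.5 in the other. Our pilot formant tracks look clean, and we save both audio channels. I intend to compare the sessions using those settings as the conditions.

Keep your gains and run the comparison as planned. The setting becomes a poor guide when the gain is below 1, especially near 0. There, the intended deviation is so small that estimation and filtering errors can dominate it, and you have to choose the gain from re-measured playback. Your altered session uses 2.5, which makes the intended deviation large relative to those errors. You can expect delivery close to the request.

Counterbalance session order, and begin each session with an unaltered baseline to obtain each vowel's medians. Give the saved audio your usual quality check and discard mistracked tokens by the same rule in both sessions.

For the outcome, measure produced F1 and F2 over 40–60% of each vowel and compute distance from the baseline median. Compare the change from baseline between sessions within speakers, looking at stages of about 15 trials as well as whole blocks. Add 95% ellipse areas so that you can distinguish a change in spread from a drifting vowel.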